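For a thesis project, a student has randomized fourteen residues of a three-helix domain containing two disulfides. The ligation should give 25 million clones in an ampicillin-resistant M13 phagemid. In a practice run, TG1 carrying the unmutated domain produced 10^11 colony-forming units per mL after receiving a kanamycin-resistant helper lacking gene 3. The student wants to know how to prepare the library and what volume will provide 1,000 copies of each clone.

A hasty answer of 0.25 mL assumes that the library will yield as well as its parent. Superinfected F-positive libraries can yield several logs less, so that volume could omit most clones.

**1. How can the student tell whether this applies?**

Superinfect small cultures of the parent, the library and a half-and-half mixture, then titer them. Good library yield means there is no demonstrated reason to switch. A mixture yielding far less than half the parent value indicates that library cells suppress their neighbors. Harmful variants may spread by reinfection through F pili, but the cause is unsettled and the evidence is narrow.

**2. How should a poorly yielding library be produced?**

Use F-negative producers, which must carry the helper as a plasmid because they cannot be infected. Transform DH5alpha with helper DNA and make it electrocompetent. Separately, electroporate the ligation into TG1, grow it without helper and purify the pooled plasmids.

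Electroporate that DNA into the helper-bearing DH5alpha. With N equally common clones and T transformants, the expected surviving fraction is 1 − exp(−T/N), so 75 million transformants keep about 95%. Following recovery, grow overnight at 32°C in a non-baffled flask containing 50 µg/mL ampicillin and 70 µg/mL kanamycin.

Spin out the cells and titer on TG1. Look for 10^10 to 10^11 ampicillin-resistant units per mL and over 1,000-fold fewer kanamycin-resistant units, which count packaged helper.

**3. How much should be panned, and what follows?**

Volume equals desired copies × N / measured titer. At 10^10 per mL, this is 2.5 mL. Buffer and block the supernatant and use it directly, skipping PEG as a precaution against aggregation. After every selection, infect TG1, purify the plasmids and electroporate fresh helper-bearing DH5alpha. Compare sequences before and after packaging for lost diversity, and assess folding and display separately, since abundant particles guarantee neither.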